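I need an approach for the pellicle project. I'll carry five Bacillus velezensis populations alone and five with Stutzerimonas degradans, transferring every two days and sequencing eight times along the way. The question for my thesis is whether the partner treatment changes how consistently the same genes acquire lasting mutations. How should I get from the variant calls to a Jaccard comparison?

Simply merging my calls would let unshared, once-seen mutations inflate the union and depress J = |A∩B| / |A∪B|. In this system, even after a 5% cumulative frequency cutoff, removing transients raises J in both treatments and the monoculture deficit loses significance, which doesn't prove equality.

I'll therefore build gene sets twice, from all filtered mutations and from those detected at two or more time points. I'll report each gap in mean J, permute whole populations to test it, and see how much it shrinks. I'll claim a lasting difference only with support from the persistent sets.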